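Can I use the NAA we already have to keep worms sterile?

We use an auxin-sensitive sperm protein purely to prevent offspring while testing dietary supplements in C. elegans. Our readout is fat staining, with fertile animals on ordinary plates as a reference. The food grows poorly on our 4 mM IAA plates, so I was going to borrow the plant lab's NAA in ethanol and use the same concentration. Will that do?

That swap is unlikely to restore the food, and underfeeding alters fat stores. At 4 mM, lawns tend to fare worse with either acid in ethanol than with potassium NAA (K-NAA) in water. The evidence is sparse, and solvent, acid form or both could be responsible, so inspect your own lawns side by side.

Test aqueous K-NAA alongside IAA, starting at 1 mM, and score both sterility and fat. Include untagged worms, plain plates and plates with exactly the IAA plates' ethanol content. The auxins can differ in phenotype, with no dependable winner, so choose after that test.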